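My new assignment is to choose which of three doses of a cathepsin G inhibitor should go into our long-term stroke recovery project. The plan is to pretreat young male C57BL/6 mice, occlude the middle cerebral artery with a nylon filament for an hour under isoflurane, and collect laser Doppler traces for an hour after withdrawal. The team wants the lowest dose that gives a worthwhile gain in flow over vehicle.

Doppler traces return to about 85% of baseline after an hour of bare nylon occlusion, even with no drug on board. That leaves only around 15 percentage points in which to separate three doses. A flat dose-response curve could then lead me to pick too low a dose, or to drop a useful compound.

I need controls that stay poorly perfused, and collagen on the filament gives me that, with recovery near a third of baseline. Blocking cathepsin G in advance improves reflow in that model, so it suits our question. Which of our doses is enough remains for me to measure.

I will heat-blunt 6-0 nylon, dip it repeatedly in 1 mg/ml Chronolog collagen, and air-dry it, aiming for a weight gain of about 5 µg. Infarcts will be roughly twice the size, so I must revise the aftercare plan first. Every group, including vehicle, will get coated filaments, and I will choose the dose from mice whose flow fell below 20% of baseline during occlusion.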